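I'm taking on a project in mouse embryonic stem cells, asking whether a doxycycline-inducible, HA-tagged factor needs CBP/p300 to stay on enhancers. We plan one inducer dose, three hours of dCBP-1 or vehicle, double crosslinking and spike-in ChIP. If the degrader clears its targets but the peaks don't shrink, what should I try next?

Before reaching for a longer treatment, I notice that the cells being drugged also produce my readout. Whenever that holds, a change in production can pass for a change in the process, or cancel one. Bacteriologists meet this when oxidants switch on a promoter but probably also damage its reporter enzyme, so that induction reads too low.

My vulnerable step is expression of the HA construct. In a thymic epithelial line, even a few hours of CBP/p300 degradation can raise inducible transgene expression. For stem cells that's only a suspicion, but if it holds, additional molecules could each bind less well and leave the peaks unchanged. I'd abandon a real dependence, and spike-in scaling wouldn't warn me.

So the next experiment is a quantitative blot of nuclear HA protein, with and without degrader, on the same timetable. If the amounts differ, I'll run a doxycycline series in the treated arm, pick the dose that reproduces the vehicle level, and repeat the ChIP, verifying abundance and depletion in that harvest.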